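Correlating two super-resolution images is meant to show whether proteins share a location. But I read that a scarce protein appears as faint, scattered dots, and this noise probably drags the correlation down. Merely making more protein could resemble recruitment. My general note is that a score for behaviour can also respond to amount.

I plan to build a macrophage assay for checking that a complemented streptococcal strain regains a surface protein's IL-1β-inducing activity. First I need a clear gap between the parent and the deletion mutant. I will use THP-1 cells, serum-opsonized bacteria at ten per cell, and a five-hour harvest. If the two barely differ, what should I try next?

IL-1β is my correlation coefficient, and ingested bacteria are my protein abundance. If more mutant is swallowed, the surplus might fill the gap, and I would abandon a workable assay. Unlike the imaging problem, this involves no noise, so cleaner readings or extra wells won't help.

Matching the inocula doesn't match the dose inside the cells. I'll repeat with and without opsonization, measuring release and uptake together: 30 minutes of contact, an hour of antibiotics, then washing, lysis and plating.

A gap that appears only without serum won't prove the explanation, because opsonization can suppress IL-1β in its own right, and uningested bacteria can induce it. So I'll also titrate both inocula, and blame uptake only if the mutant's deficit emerges where intracellular counts are equal.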